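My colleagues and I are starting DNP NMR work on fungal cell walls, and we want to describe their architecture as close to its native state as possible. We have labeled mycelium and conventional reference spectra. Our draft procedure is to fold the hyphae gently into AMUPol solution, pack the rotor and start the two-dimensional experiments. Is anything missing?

Going straight ahead could give you empty spectra that you mistake for absent polymer contacts. Gently mixed mycelium can show no enhancement, regardless of mixing time. Getting radical into the wall comes first, so grind the hyphae in the AMUPol solution for 10–15 minutes. Before any long run, measure the microwave on/off ratio of the anomeric carbons at 99–105 ppm. Grinding may bring it from about 1 to about 30, though that is not established across fungi. To check that native structure survives, compare conventional spectra of ground material with your references.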